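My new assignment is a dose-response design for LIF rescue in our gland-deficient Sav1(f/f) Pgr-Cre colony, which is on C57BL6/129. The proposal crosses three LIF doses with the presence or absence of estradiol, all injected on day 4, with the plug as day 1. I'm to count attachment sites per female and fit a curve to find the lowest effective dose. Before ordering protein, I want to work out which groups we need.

Each count arises from LIF acting on a uterus that may or may not be ready for an embryo. In this line it isn't ready on day 4. It approaches receptivity about a day later, when low IHH and high Ltf normalize. The proposal would therefore put every group on a day when the standard rescue fails, and I could misread a flat curve as indifference to LIF. Adding estradiol doesn't restore on-time implantation, and neither does extra progesterone on days 1–4.

I'll drop the estradiol factor and move the series to 09:00 on day 5. My reference dose will be 50 µg intraperitoneally of GST-tagged mouse LIF made in E. coli, with lower doses of the same preparation beneath it. Some mutants implant without help, so the baseline must come from vehicle-treated mutants. On day 6 I'll inject 100 µL of 1% Chicago Blue in saline intravenously and count bands.

Decidualization stays impaired even when counts look normal, so I'll score it separately and report the curve as the dose needed for attachment after day 5 injection.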